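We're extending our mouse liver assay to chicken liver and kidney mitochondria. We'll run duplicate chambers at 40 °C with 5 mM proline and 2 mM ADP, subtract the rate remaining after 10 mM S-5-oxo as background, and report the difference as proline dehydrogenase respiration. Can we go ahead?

Calling whatever survives an inhibitor "background" presumes a nearly complete block in every sample. Wherever the block is weak, real signal gets subtracted, and the enzyme is underestimated or vanishes altogether.

Your kidney values could suffer this way. Even within the mouse, 10 mM S-5-oxo reduces proline respiration in liver mitochondria while kidney's stays about the same. No explanation is established, and chicken could differ in either organ. But THFA inhibits both mouse tissues, so what S-5-oxo leaves behind may still be proline dehydrogenase at work.

Run a pilot first. Give each chicken tissue 2, 5 and 10 mM THFA without changing proline, which competes with it. Test matching doses directly on the enzyme in permeabilized mitochondria, and include mouse liver as a positive control if you also try S-5-oxo. Use subtraction only with a compound and dose that remove most of the activity in both chicken organs.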